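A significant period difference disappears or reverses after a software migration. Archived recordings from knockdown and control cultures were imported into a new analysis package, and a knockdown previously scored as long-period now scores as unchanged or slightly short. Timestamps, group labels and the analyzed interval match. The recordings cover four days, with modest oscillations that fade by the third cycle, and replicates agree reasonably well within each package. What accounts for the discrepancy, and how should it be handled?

Most likely, the packages estimate period differently, and two or three weak cycles cannot constrain it well. If the knockdown changes baseline, decay or waveform, then peaks, troughs and fitted curves move differently, which can even reverse the apparent effect. Replicates share the bias, so neither their agreement nor a small p-value establishes accuracy.

- Compare preprocessing first. Feed identically detrended traces into both packages with further filtering off. If they converge, detrending or smoothing is responsible.
- Either way, compare estimators. Confirm that both groups are rhythmic, then calculate periods from a damped cosine fit, peaks, troughs, rising mean-crossings and falling mean-crossings. Test each separately, correcting for multiple comparisons. Averaging hides conflicts, and two sinusoidal fits can agree just because they assume the same shape.
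- Overlay fits on individual traces and check damping terms, period limits and whether the first transient or flat tail dominates.
- Test both packages on simulated traces with known periods and each group's drift, damping and noise. Include equal periods to expose false differences. Passing only validates a method for the waveforms you simulated.
- Inspect peak and trough timing. True lengthening produces a lag that grows each cycle, whereas a phase shift produces a constant one.

Report all five differences, with software versions and settings. If the directions agree, give the range, and treat an effect in only one as tentative. If the sign still depends on reasonable analysis choices, report the period effect as unresolved and revisit any conclusions based on it. Settling it then requires new recordings with about five clear cycles, through better synchronization or a second, stronger clock reporter, since recording a flat signal for longer adds nothing.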